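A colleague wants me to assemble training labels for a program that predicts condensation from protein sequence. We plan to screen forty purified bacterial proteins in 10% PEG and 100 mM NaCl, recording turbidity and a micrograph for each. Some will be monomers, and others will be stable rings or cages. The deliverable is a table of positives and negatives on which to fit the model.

The outcome of a crowding assay can depend on a protein's assembly state. Barrel-forming Synechocystis IM30 yields irregular aggregates in our planned conditions, yet the same sequence yields round droplets when 3 M urea disassembles it. My table would call it negative, and the model would learn that error.

So every stable oligomer that aggregates gets a second run: 32 µM protein, 20 mM HEPES at pH 7.6, the same salt, 10% PEG 8000, and urea at 3 M after all additions. Transfer to other proteins is unproven, so I need light scattering and circular dichroism, free of PEG and salt, to show dissociation with the core intact. Where either fails, I will titrate for the least urea that achieves both.

Labels must come from differential interference contrast images at fifteen minutes, since clumps raise turbidity too. Assembly-defective mutants, run without urea, will be my cross-check. Monomers and proteins that already give droplets need no urea.

I will record assembled and disassembled outcomes separately, and withhold aggregating oligomers from training until they have been retested.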